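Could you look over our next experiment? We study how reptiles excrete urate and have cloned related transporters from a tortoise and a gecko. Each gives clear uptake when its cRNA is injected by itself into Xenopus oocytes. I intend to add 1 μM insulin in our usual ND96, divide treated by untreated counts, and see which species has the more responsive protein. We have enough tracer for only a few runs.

Do both the insulin incubation and the uptake in ND96 whose KCl has been replaced with equimolar NaCl. You are relying on the oocyte's receptor, and just 2 mM K⁺ can conceal severalfold stimulation or reverse a ranking. I cannot vouch for reptile proteins, so use your first run to compare both buffers, each with untreated and water-injected groups, and confirm that transport persists. Report background-corrected differences beside your ratios, since omitting potassium may change one baseline more. Any species ranking applies to that buffer and may not hold in the animals.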